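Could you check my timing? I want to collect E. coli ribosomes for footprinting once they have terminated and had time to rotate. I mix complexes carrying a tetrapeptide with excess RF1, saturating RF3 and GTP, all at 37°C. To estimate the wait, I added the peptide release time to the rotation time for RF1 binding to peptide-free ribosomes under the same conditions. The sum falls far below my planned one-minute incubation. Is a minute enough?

Yes, keep your one-minute incubation. A sum like yours misleads near 20°C, where newly terminated ribosomes spend about 30 s in an activation step that ribosomes rebinding RF1 skip. Your reaction runs at 37°C, however. Activation already takes under a second at 30°C, so it should have no bearing on a sample collected after a minute. Prewarm the components, mix them, hold the tube at temperature, and collect as planned. Your estimate is adequate for choosing this incubation, and you need no additional kinetic measurements.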